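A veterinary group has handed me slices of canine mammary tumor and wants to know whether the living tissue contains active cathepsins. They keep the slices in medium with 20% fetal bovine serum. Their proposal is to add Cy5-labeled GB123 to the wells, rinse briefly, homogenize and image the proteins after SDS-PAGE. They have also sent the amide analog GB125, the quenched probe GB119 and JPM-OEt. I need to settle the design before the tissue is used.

The combination of rich serum and a brief rinse catches my eye, because plenty of albumin could reach the homogenate. Non-quenched Cy5 probes can label albumin without any warhead chemistry, and the fluorescence stays with it through a denaturing gel. I should warn the group to expect a prominent band around 66 kDa from inactive GB125 as well as GB123, with much less from GB119. Otherwise they might call it a tumor enzyme or decide that the control had failed.

I will give matched slices an hour in 50 µM JPM-OEt or 0.1% DMSO, then four hours in 1 µM probe, treating these as starting conditions. I will report only bands that are inhibitor-sensitive and absent with GB125, probably around 24–35 kDa, and quantify each separately. Relying on GB119 alone would reduce the background but could miss cathepsin B.

The evidence comes from cultured cells and is thin, so I need to see what GB125 does in slices. Washed slices labeled without serum may help, although the tissue could retain albumin of its own.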